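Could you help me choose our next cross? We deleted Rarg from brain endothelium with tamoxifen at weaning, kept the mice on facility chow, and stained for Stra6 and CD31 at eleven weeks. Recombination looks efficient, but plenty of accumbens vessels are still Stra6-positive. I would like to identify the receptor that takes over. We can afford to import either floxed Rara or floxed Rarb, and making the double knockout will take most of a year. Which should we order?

Hold the order until you know there is compensation to explain. Your chow switched Stra6 on before Rarg was removed, and that expression can outlast deletion by many weeks. Test your present line with the sequence reversed.

Put the next dams on vitamin A-free food at embryonic day 14, and keep their pups on it after weaning, watching their growth. Inject both genotypes with tamoxifen at four weeks (2 mg intraperitoneally on three consecutive days). At five weeks, supply matched food with 14,000 IU/kg vitamin A, then collect at six. Leave some of each genotype unsupplemented as baselines. Their staining should be low, while refed controls should resemble mice that were never deprived.

Score strongly stained vessel length separately from weak, and subtract each genotype's baseline. If controls respond and knockouts barely do, RARγ accounts for most induction, and a double knockout has little induction left to explain. If knockouts respond substantially despite verified deletion, the cross becomes worthwhile. Another receptor could still help maintain established Stra6, but your current slides cannot distinguish that from carryover.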